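A probe reports only the sites it can reach, so a hidden target looks like an absent one. My reading on huntingtin protein clumps shows this nicely. One antibody draws them as hollow rings, yet another fills the same clumps. The first one's site is probably less available inside, although nobody knows the molecular reason. An empty patch can therefore depend on the probe chosen.

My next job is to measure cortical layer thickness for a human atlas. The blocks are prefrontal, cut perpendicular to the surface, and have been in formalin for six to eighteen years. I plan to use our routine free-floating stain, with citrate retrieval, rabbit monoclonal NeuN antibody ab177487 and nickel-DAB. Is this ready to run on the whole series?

My boundaries would also rest on one site staying exposed in altered material, and would disappear wherever it was covered. Long-fixed cortex corresponds to the clump's interior, with cross-links as the possible obstacle. I could spend irreplaceable sections and see no layers.

So I need a pilot. Being monoclonal guarantees nothing: ab177487 stains after one year in formalin but can be nearly blank from five, while mouse monoclonal ab104224 can show every layer after twenty. Other groups' findings are mixed, so I will compare them on my oldest and newest blocks, giving ab104224 eighteen hours at 1:5,000 and room temperature. Cresyl violet will confirm that neurons are present. Because both it and NeuN can fade, I will compare intensities only between blocks fixed for similar periods.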